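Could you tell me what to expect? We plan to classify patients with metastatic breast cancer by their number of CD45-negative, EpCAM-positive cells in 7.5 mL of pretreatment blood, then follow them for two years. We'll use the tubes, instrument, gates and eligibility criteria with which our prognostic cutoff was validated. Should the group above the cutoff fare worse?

Your gate lets a single marker decide what gets thrown out, and markers often turn up in populations nobody originally examined. A mouse gene-deletion tool aimed at brown fat, for instance, also acts in a few brain cells. Likewise, some circulating tumor cells carry CD45, possibly from leukocyte vesicles, and are rejected as white cells. For that loss to mislead you, though, your conclusion must depend on the total. That would call for a lineage cocktail, with separate verification of lineage-positive candidates.

Your cutoff was validated with these very gates, so the same kinds of cell were missing from the counts that established it. You may well lose tumor cells, but that puts nobody on the wrong side of this threshold, whereas adding them would invalidate it. Expect worse outcomes on average above the cutoff, and run the CD45-negative assay as planned.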